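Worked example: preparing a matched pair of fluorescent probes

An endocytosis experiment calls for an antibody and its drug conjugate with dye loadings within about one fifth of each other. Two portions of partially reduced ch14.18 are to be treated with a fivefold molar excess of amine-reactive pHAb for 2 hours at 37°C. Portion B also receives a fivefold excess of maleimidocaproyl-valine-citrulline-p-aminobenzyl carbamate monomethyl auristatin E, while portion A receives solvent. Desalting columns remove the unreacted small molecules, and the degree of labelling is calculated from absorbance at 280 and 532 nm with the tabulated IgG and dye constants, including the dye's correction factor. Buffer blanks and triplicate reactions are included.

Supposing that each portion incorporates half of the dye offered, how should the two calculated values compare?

Incorporating half of a fivefold excess gives a true loading of 2.5 dyes per antibody in each portion. The calculation takes dye concentration from absorbance at 532 nm, subtracts the dye's contribution at 280 nm, and assigns the remaining 280 nm absorbance to protein. Anything else absorbing at either wavelength could therefore distort the comparison.

The obvious candidate is the drug-linker in portion B. It has no visible chromophore, so it cannot mimic dye at 532 nm, and an antibody carrying drug alone would give essentially zero labelling. Its aromatic groups do absorb in the ultraviolet, but mainly near 250 nm. At 280 nm, its extinction coefficient is roughly 1,500 per molar per centimetre, against about 210,000 for IgG. Even if all five equivalents attached, the apparent protein concentration would rise by only about 3.5%. Lowering the calculated ratio by one fifth would require a 25% rise, equivalent to some 35 drugs per antibody, far more than were offered.

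Residual free dye would also count as label, and aggregates of the more hydrophobic conjugate could add scattering. Buffer blanks would correct neither. However, about a fifth of the unreacted dye would have to survive desalting in one portion alone to use up the tolerance, which is unlikely with a properly loaded column. Comparable distortion from scattering would require substantial aggregation, evident as a raised baseline where neither component absorbs. The dye's pH sensitivity chiefly concerns its fluorescence and should not separate absorbance readings made in the same buffer.

The two calculated values should thus be nearly equal, at about 2.5 for A and roughly 2.4 for B. The small downward bias in B is comfortably within the one-fifth tolerance, and the tabulated constants are adequate for matching this pair.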